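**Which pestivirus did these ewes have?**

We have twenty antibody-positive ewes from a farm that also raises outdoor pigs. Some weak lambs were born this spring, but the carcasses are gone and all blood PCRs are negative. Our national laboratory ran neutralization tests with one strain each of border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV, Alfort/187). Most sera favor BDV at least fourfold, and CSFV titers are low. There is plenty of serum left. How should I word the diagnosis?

**Best answer**

Leave it at "pestivirus antibodies, type undetermined" until the sera have been tested against genotype 2 CSFV. Alfort/187 belongs to genotype 1 and cannot speak for the whole species. Sheep exposed to a CSFV-related ovine pestivirus can have titers in the thousands against genotype 2 while their genotype 1 titers fall below those against BDV. Your results fit that infection as well as border disease.

Ask the laboratory to do the following, and to make it the first round in future.

1. Keep Alfort/187 and add two genotype 2 strains, such as Diepholz and Catalonia01. This is the change that matters most. Two are preferable because one serum can react several times more strongly with one than with the other.
2. Complete the set with BVDV-1, BVDV-2, two BDV strains (one from your area) and, if available, the ovine pestivirus.
3. Test all viruses together, diluting far enough to reach every endpoint. Allow for titers in the tens of thousands.
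4. Record each serum's highest titer for each species. Never average the CSFV genotypes, as the weak one would drag down the signal.
5. Divide the top species' titer by the next species' titer. A ratio of four or more identifies the closest panel member, provided the ewes agree.
6. Write "probable BDV" only if that lead holds over genotype 2 as well.
7. If genotype 2 is at least four times both BDV and BVDV, suspect a CSFV-related ovine pestivirus and contact the veterinary authority to exclude CSFV. Even titers above those against the ovine virus do not prove swine fever.

A CSFV E2 blocking ELISA can support the finding but cannot separate those two viruses. The pattern rests on limited evidence and its specificity is unknown, so collect any further placentas, fetuses or weak lambs. Have the viral RNA sequenced, because CSFV PCR aimed at the 5′ untranslated region can cross-react too.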